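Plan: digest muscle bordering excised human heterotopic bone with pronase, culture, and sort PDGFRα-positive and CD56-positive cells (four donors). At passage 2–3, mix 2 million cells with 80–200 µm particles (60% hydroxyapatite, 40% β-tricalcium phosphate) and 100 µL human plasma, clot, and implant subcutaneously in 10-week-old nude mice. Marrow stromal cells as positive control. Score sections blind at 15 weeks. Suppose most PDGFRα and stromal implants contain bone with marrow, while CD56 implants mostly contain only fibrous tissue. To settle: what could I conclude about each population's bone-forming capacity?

I start with the cells leaving the muscle. Pronase can strip surface markers, but culture before sorting lets them return, so I expect little missorting from that. Expansion leaves poorly growing cells behind, which means I am testing the cultured descendants of each population.

Once implanted, those cells can die, become fibrous tissue or lay down bone, while mouse cells migrate in. Could the ceramic and plasma make the mouse cells form bone unaided? Some calcium phosphates are osteoinductive, but usually weakly under mouse skin. To explain my result, the scaffold would have to ossify in most implants, yet the same particles and plasma mostly give fibrous tissue with CD56 cells. That makes the scaffold alone an unlikely explanation.

In the final sections, I expect the blood-forming marrow to be murine and the bone largely human, as is usual with stromal implants. Human-specific lamin A/C staining of osteocytes would establish who laid down the matrix, but the contrast between populations doesn't depend on it.

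I would conclude that the expanded PDGFRα population can generate ectopic bone that supports marrow, as marrow stromal cells do, while the CD56 population has little such capacity under these conditions. That shows capacity, without proving which cells built the patients' lesions.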